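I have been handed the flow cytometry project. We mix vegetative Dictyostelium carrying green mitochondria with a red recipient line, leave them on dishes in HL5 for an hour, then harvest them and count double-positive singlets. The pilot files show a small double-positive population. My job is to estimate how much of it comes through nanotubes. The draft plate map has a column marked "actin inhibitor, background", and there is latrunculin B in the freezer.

That column has to be free of tubes, and the cytometer cannot tell me whether it is. Latrunculin B won't do. In Dictyostelium, 10 µM increases tubes roughly 25-fold, possibly with microtubule support, so my background could exceed my signal. Tubes form in 5 µM latrunculin A too. I'll order cytochalasin D and use 50 µM.

The evidence for this choice is thin, so I need companion imaging dishes containing vehicle, cytochalasin D, 10 µM latrunculin B, and both drugs, all with equal DMSO. After 20–60 minutes at 22 °C, I'll take live z-stacks with the drugs still present and count raised connections among about 1,000 cells per condition. Untreated cells have so few tubes that an empty field means little. Latrunculin should give me plenty to see, and including cytochalasin should leave essentially none.

If that holds, I'll subtract the double-positive percentage under cytochalasin from that under vehicle. I'll call it cytochalasin-sensitive transfer, since engulfment and movement may also suffer, and film mitochondria crossing before I credit the tubes.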